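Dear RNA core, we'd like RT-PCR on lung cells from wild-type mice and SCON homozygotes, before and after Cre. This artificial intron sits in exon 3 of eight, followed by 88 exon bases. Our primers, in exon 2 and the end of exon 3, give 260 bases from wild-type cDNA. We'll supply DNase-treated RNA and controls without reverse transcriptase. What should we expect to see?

Genomic contamination is the customary worry, but your treatment and controls address it.

Our concern is that one primer lies between an introduced splice donor and the next native acceptor. Should those sites join, the primer's target is discarded, and PCR displays only the transcripts that took another route.

You may thus see just the intended bands, 260 bases before Cre and 315 afterwards, even if much of the RNA runs straight from SCON's donor to exon 4. You would conclude that the allele behaves as designed without having been able to see the alternative.

That splice would remove your 88 bases, potentially from some transcripts before Cre and essentially all afterwards. It isn't seen with every allele, and labs' findings differ, so please let us test for it. We'll pair your forward primer with primers in exons 4, 5 and 6, and sequence the bands, looking for products 88 bases below wild type. Such a loss would shift the frame, as a knockout needs. We'll also run qPCR at the normal exon 3–4 junction and a distant one. A larger drop at exons 3–4 would support skipping.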